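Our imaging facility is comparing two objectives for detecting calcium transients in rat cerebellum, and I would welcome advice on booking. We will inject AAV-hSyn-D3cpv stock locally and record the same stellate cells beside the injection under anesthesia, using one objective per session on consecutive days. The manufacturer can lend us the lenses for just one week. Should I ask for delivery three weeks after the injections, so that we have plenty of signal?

In mice, these interneurons are bright by days 3–4 but may deteriorate by about day 6, or day 12 with mannitol. Three weeks could leave you few cells to compare. Schedule backward from a provisional day-5 deadline without mannitol: two daily sessions must start by 5 − 1 = day 4. That allows three days of recovery, so request the lenses for days 4–5. The mouse evidence is sparse and rats may differ. Before booking, take pilot stacks every two days from day 3, and set your deadline two to three days before beading, swelling or cell loss appears.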